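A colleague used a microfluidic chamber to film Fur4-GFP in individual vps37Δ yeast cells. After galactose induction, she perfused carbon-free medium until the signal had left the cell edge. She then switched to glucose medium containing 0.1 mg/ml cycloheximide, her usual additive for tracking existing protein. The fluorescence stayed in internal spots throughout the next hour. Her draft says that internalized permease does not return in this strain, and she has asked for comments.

Fluorescence reappears at the cell edge when internalized permease travels back to the plasma membrane, and the movie can record that only if the medium allows it. Cycloheximide at this dose prevents detectable Fur4 recycling in vps37Δ, which otherwise recycles it efficiently. Her traces therefore cannot support the draft's claim.

She should repeat the run using promoter repression to restrict new protein. After about 90 minutes in galactose, she should perfuse glucose for 20 minutes, record baseline images, and remove carbon for about an hour. One chamber should then receive glucose alone, and a separately supplied chamber should receive glucose with the drug. Frames at about 3, 10, 30 and 60 minutes should show the edge brightening only in the first.

A matching flask experiment can confirm that the returning permease works, with radiolabeled uracil uptake expressed as a percentage of the pre-starvation reading. She should describe any difference as sensitivity to cycloheximide. The mechanism is unknown, so it would not establish that recycling requires a newly synthesized protein.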